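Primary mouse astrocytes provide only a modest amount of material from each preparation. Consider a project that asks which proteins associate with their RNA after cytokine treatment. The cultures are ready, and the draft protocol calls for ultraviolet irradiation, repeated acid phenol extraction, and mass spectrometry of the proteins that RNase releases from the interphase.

With scarce cells, crosslink with 0.1% formaldehyde in PBS for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. Expect much more protein than with UV, which probably links only a small share of bound molecules. Selectivity at this dose rests on a few HEK293T markers, so first blot equal fractions of astrocyte preparations made with each crosslinker. Look for RNase-dependent recovery of hnRNP C and exclusion of actin and histone H3. Save UV for confirming direct binding, since formaldehyde also captures indirect partners.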